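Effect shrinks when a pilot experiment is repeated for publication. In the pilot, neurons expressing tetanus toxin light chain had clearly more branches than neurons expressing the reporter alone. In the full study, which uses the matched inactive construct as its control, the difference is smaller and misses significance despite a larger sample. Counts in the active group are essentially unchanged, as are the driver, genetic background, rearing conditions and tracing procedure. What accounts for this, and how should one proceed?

The likeliest explanation is that the inactive construct itself increases branching. The active group hasn't moved, so the gap closed because the new control sits higher than the old one. The possibilities are:

- The inactive toxin retains slight activity, pulling the control toward the active group, so the full study understates the effect. This is suspected of Drosophila IMPTNT, though unproven. Lower expression may help.
- The construct has an effect independent of blocking release, through protein load or its insertion site. The pilot could then have overstated the specific effect.
- The small pilot's controls were low by chance, in which case the larger study is the better estimate.

Run reporter-only, inactive and active groups side by side, scored blind and matched for UAS copy number, and check that reporter brightness is comparable. If the two controls agree closely, the pilot baseline was probably a fluke. If the inactive group is higher, test it without the driver and try an independent insertion to separate insertion effects from expression effects. Synaptobrevin staining or a transmission assay can check for residual activity, and confirming the stock by sequencing excludes a mix-up.

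Report three differences with confidence intervals: active minus reporter (the total change), inactive minus reporter (the control's own effect), and active minus inactive (the remainder). Treat the control as neutral only if its interval excludes a shift large enough to matter. Missing significance doesn't establish that there is no effect, since both constructs may have changed branching. Power any repeat for the smaller difference, and if it remains ambiguous, block release independently, for example with neuronal synaptobrevin RNAi. Before attributing the change to lost activity, also try Kir2.1, because disrupting vesicle trafficking could affect growth directly.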